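Gentamicin protection is meant to count bacteria inside macrophages by killing all those outside. Short treatments at customary doses may leave external Bordetella alive, however, and the plate count then includes them as though they had been swallowed.

Solution NMR of neuromelanin is meant to describe a brain pigment. Little of the pigment dissolves, so loosely bound trace compounds give conspicuous peaks that can be mistaken for its structure. Each method credits its target with material that was only nearby.

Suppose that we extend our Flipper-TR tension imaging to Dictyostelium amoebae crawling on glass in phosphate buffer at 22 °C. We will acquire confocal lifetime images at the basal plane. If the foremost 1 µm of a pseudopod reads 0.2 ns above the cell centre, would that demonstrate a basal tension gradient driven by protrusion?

The nearby material here is unattached membrane sharing the optical section at the outline. In cultured animal cells on glass, it reads about 0.25 ns above adhered membrane, probably explaining a 1–2 µm rim present even at retracting edges. Their protrusion gradient instead extends over 10 µm or more. A rim in amoebae is only a suspicion, but could supply the whole difference. Since it cannot be washed out, test for it spatially.

1. Profile protruding and retracting edges in 0.5 µm bins. A narrow rise at both indicates a rim.
2. Exclude the width over which the rear flattens, and look for a continuing decline at the front alone.
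3. If cells are too short for this, subtract matched front and rear regions, whose rims should roughly cancel.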